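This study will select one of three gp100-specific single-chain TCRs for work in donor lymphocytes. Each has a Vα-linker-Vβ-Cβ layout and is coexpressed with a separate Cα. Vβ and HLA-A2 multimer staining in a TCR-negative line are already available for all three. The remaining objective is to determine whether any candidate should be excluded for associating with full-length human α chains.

Exclusion will require mispairing that persists under competition, judged against replicate variation because no cutoff is established. Rescue by α alone will not count, since almost any α lacking another partner produces it. We will measure candidate Vβ with α plus a nonparental full-length β of another Vβ family, then retained multimer binding with Cα added. Each candidate will also be silenced in CDR3α and verified to express with Cα without binding. Binding restored by intact parental α will be scored as Vα replacement, with and without both competitors.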